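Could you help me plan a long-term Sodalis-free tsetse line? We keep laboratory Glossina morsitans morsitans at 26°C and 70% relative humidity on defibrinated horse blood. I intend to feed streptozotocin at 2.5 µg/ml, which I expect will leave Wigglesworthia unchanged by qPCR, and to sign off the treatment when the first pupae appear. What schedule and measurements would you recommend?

Cut your dose fivefold. Wigglesworthia will indeed look normal, but 2.5–20 µg/ml causes ovarian atrophy, and each female will leave one larva at most. Feeding 0.5 µg/ml continuously preserves fecundity and gives you fertile, Sodalis-free progeny.

Include it in every meal from emergence, three days a week. Delay your sign-off until you have compared larvae per surviving female with untreated flies through at least cycle two, because first pupae can precede sterility. Screen the progeny by qPCR and microaerophilic culture, then intercross the cleared cohorts without the drug.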